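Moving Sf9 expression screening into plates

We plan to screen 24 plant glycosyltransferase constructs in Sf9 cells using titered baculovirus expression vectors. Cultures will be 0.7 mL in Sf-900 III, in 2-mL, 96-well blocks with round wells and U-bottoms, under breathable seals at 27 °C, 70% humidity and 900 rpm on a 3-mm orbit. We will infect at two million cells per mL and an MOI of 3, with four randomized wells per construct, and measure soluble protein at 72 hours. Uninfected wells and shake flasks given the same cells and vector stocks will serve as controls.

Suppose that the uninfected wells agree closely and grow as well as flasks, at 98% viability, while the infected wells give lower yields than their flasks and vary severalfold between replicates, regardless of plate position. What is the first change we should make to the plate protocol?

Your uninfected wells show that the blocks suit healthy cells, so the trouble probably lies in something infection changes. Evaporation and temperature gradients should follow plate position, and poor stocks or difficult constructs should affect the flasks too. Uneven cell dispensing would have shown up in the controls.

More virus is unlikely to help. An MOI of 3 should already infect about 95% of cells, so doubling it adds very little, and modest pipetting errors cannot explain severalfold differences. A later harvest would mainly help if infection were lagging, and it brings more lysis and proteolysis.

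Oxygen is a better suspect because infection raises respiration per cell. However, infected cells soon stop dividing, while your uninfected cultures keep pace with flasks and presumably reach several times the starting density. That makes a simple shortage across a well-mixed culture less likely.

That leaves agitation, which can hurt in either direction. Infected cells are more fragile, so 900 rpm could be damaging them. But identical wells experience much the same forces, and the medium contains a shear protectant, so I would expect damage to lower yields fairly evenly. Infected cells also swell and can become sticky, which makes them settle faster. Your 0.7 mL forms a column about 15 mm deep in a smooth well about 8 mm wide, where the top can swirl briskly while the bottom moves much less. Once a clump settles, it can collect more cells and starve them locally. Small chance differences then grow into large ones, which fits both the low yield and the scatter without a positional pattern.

So has 900 rpm ever been shown to suspend the cells that make your protein? Your controls test it only on small, healthy ones. Settling speed rises with diameter squared, so a cell that swells by a quarter sinks about 1.6 times faster, even before it joins a clump. A speed that is just sufficient before infection could easily fall short afterward, and speed is the most direct thing to correct.

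My first change would be to shake faster, keeping the blocks, volume, MOI and harvest time the same. I would try about 1,200 rpm. Orbital acceleration rises with speed squared, so that step gives nearly 1.8 times what you have now, enough to make it a useful test.

Settling is still an inference, so run two constructs before committing all 24. Once the cells have swollen, look for sediment immediately after stopping the shaker, and check that the seals remain dry. If settling was the cause, the bottoms should be clear, the replicates should tighten and yields should move toward those of the flasks.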